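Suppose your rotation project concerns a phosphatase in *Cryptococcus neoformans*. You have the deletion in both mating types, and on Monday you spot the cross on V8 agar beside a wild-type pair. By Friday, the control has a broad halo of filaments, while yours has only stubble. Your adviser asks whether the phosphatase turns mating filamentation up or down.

You can't tell yet. Losing a brake can bring filaments within about eight hours and still leave stubble on Friday. So dilute equal, count-matched mixtures and spread them on thin V8 slides. Look around hour eight, before wild type gets going, and again at eighteen and forty-four. Count filaments per cell in the sparse middle, away from the edge. Sooner and more means the gene represses, while later and fewer suggests it promotes. Labs don't all find this reversal, so test your answer by seeing whether overexpression pushes the other way.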